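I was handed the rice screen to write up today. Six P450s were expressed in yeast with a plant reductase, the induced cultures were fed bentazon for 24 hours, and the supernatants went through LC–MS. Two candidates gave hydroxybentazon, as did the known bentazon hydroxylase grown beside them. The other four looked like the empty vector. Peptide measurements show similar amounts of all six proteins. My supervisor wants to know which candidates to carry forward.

Carry the two producers forward, and report the other four as showing no detectable turnover under these conditions. I would distrust the blanks if this format had never been shown to work for the herbicide in question. That happens with nicosulfuron, where intact yeast can yield nothing although their microsomes are active, probably because uptake is poor. Here the substrate is bentazon, which suits whole cells, and the reference enzyme converted that very compound in the same run. I see no need to repeat the screen in microsomes, so I will write it up as it stands.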